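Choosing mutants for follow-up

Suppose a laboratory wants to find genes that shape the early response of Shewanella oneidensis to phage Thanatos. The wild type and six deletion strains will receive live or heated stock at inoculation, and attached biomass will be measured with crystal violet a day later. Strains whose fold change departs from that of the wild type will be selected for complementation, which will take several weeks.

The shortlist depends on the denominator. Heated stock may itself increase biofilm, so dividing by it could make a stimulated strain seem unresponsive, or even inhibited. Laboratories disagree on this effect, so measure it with your own material. Give every strain three treatments of equal volume: live stock (P), identically diluted heated stock (H) and plain medium (U). From blank-corrected means, report P/U and H/U for each strain in three independent experiments. H/U shows how far a heated baseline would distort that strain's response. Complement the mutants whose P/U consistently differs from the wild type's.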